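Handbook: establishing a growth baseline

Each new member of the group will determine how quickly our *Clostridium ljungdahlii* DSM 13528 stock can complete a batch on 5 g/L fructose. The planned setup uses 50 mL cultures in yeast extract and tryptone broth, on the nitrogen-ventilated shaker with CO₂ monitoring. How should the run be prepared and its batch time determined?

1. Add 8 mg/L ammonium iron(II) sulfate hexahydrate, giving 20 µM iron(II). Plain broth is short of iron, which makes metabolism plateau and roughly doubles batch time.
2. Start supplemented and plain duplicates from one active preculture, at 37°C without pH control, to check the dose with current ingredient lots.
3. Follow CO₂ transfer, fructose, OD and pH throughout, because even iron-limited cultures eventually finish their sugar.
4. Verify that the supplemented pair has no sustained plateau with fructose remaining, then record its time to sugar exhaustion as the baseline.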